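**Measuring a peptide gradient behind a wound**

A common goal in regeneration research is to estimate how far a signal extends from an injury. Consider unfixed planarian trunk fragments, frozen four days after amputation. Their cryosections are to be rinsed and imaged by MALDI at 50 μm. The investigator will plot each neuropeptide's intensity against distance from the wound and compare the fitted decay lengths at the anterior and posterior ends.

An ion image records tissue geometry as it stands after drying. Nitrogen and desiccators can both fracture rinsed planarian sections, introducing false dips and distances into a gradient.

Protect the fit by moving sections directly from their final isopropanol rinse into an isopropanol-filled critical point dryer. Replace the solvent completely with liquid CO₂, exceed 31 °C and 1200 psi for 4 min, then release pressure gradually with the chamber warm. This limits fractures while keeping peptides localized. Recovery has not been quantified, so check that profiles agree between adjacent sections, and inspect each wound edge before fitting.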